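How can a virus seem to gain diversity just by sitting in blood? In meals prepared for laboratory mosquitoes, some of its RNA letters can be misread, probably because they have oxidized. Each wrong letter is logged as a rare variant, and the population looks richer than it is.

Neuroscientists can likewise find too much change when photographing young mouse brains daily. The spots marking nerve terminals can wander, and each wanderer registers as a disappearance plus an arrival. Both methods record any discrepancy as something new.

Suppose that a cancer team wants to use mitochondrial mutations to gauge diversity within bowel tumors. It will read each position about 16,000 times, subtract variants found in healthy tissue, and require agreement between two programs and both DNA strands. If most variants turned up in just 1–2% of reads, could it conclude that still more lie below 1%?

This census also equates discrepancy with novelty, and unchanged positions are so plentiful that rare misreadings could dominate it. A misread base, like a wandering spot, would enter the books as a birth. Reading more deeply only measures a consistent error more precisely. The tumors would look too diverse, and extrapolating downward would compound the mistake.

All the team's safeguards can leave false mitochondrial variants in the 1–5% range. As in the bloodmeal, one letter change is overrepresented, though here it is T to G, for unknown reasons. The team should count variants above 5%, then compare their mix of letter changes with those at 1–2%, 2–3% and 3–5%. It should go lower only where the mix matches, and make no projection from bands where it doesn't.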